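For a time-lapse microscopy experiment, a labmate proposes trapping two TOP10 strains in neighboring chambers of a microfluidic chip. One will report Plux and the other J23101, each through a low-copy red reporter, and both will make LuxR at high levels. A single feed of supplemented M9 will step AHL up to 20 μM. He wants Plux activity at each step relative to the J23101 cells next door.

The shared feed would turn his yardstick down as he turns Plux up. In cells containing LuxR, AHL represses J23101, leaving roughly a quarter of its activity at the final step and more at earlier ones. Plux would end up looking four to five times stronger than it is.

Since AHL reaches every chamber, LuxR is the component to remove, as the repression requires both. He should load a J23101 strain lacking LuxR, measure the LuxR cassette's own effect separately without inducer, and normalize every step to that LuxR-free reference.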